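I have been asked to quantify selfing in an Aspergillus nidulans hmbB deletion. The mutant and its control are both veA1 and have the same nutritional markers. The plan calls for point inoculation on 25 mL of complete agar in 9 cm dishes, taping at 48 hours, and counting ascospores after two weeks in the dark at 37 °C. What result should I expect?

The obvious worry is that veA differences will shift the timing, but the alleles match. What bothers me more is that a culture routine inherited from normal strains is being applied to an altered one. When two things have different working ranges, a single test condition mixes up their ability with their distance from their preferred conditions.

I remember this from lectin assays. Oxidised yeast mannan binds poorly beside native mannan in standard buffer, but added calcium, for reasons still unsettled, closes part of the gap. The defect is real, and the buffer inflates it.

Aeration will inflate this defect. I expect a well-filled control and a mutant with barren miniatures, or bodies around 90 µm wide holding a hundred or so spores. I would call it almost sterile, understating its attainable diameter more than twofold and its yield several hundredfold.

I couldn't have reasoned my way to the fix, which is peculiar to this mutant. Neither taped nor ordinary unsealed plates suit it, but deep unsealed ones allow some normal-sized cleistothecia, presumably by limiting oxygen just enough. I'll add dishes with 40–45 mL for both strains, leave them untaped and keep them out of airtight boxes. The large bodies form at the perimeter, so I'll score those separately and record their frequency. I'll also extend the harvests: if my strain behaves like its veA+ counterpart, each large body should hold about 10,000 spores at four weeks, very few of them viable, and 100,000 at six, with none viable.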